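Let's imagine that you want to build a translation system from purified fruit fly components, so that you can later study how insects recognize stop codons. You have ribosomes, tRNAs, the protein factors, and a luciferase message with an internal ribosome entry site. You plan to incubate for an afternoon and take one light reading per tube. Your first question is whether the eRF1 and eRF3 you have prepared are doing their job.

Look at the size of the protein as well as the light it gives. Put a tag on its N-terminus, run one tube with both release factors and one with neither, and send a portion of each to a Western blot. Add a third tube without eEF2, so you know what no translation looks like.

Why bother? When a purified human system runs for hours, withholding release factors barely dims the luciferase. What changes is that some protein runs higher on the gel and stays there after RNase treatment. By light alone, you could throw away perfectly good factors, thinking they did nothing.

Different labs have seen different things, so make this comparison at your own magnesium level and reaction time. Count the codons to the next in-frame stop, figure 0.11 kDa apiece, and use a gel that can show that gap. Look carefully, because those bands can be faint.

Now you can decide. If your factors greatly boost the light, stay with the luminometer. If they change neither readout, measure peptide release and look for contaminating factors. If they leave the light much the same but clear the upper bands, they work, and those bands become your assay.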